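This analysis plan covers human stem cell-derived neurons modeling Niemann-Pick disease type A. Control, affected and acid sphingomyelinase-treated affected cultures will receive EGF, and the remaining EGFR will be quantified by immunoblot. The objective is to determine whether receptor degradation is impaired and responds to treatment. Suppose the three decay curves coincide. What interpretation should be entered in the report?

Coinciding curves will be interpreted as normal EGFR loss, with the broader objective still open. The same picture conceals a treatable defect in 2D iPSC-derived neurons with homozygous L176F MPS VII. There, the coxsackievirus and adenovirus receptor (CAR) fails to decline after stimulation, and β-glucuronidase restores its decline. Whether Niemann-Pick neurons share this behavior requires a direct check.

All three groups will therefore be blotted for CAR as well as EGFR, each with and without ligand. Differentiated neurons are required, as the MPS VII defect is absent from the same donor's progenitors. Initial CAR conditions will be canine adenovirus type 2 fiber knob at 200 ng/mL, bound for 15 minutes at 4°C, with harvests after 0, 0.5 and 2 hours in fresh 37°C medium. Timing will be adjusted until controls show clear loss.

CAR persistence in affected cells will count as a selective defect, and renewed loss under treatment as its rescue. If untreated cells lose both proteins normally, we will report normal ligand-induced loss of EGFR and CAR specifically.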